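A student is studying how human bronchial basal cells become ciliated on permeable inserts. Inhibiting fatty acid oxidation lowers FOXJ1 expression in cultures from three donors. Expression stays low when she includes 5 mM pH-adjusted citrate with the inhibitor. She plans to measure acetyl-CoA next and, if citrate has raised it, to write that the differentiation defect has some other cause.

**Question 1. Would a rise in acetyl-CoA justify her conclusion?**

It would not. At 5 mM, citrate or acetate can itself prevent airway differentiation despite pH correction. Citrate could therefore repair a shortage while keeping FOXJ1 low. One unproven explanation is feedback, since acetyl-CoA gives rise to malonyl-CoA, which inhibits the fatty acid oxidation enzyme CPT1. Evidence for this suppression is limited and comes from mouse cells, so she must check her own.

**Question 2. What should she do before measuring metabolites?**

She should grow vehicle, inhibitor, citrate-only, and combined cultures side by side for all three donors, with equal pH and sodium and a day 0 baseline. Call their mean log expression V, I, S, and B. She first calculates (S − I)/(V − I), roughly the best rescue she could expect, and compares the actual fraction, (B − I)/(V − I), against it. A best case near zero makes the test uninformative. She should then lower the dose until differentiation is spared, repeat the rescue, and finally verify replenishment. A suitable dose may not exist.

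**Question 3. How can she test the idea without a supplement?**

She can leave oxidation running and restrict cytosolic acetyl-CoA from the start of differentiation. One group receives 2 mM benzenetricarboxylate against SLC25A1, and another receives 60 µM SB204990 against ATP citrate lyase. Both doses are unvalidated. She scores mature cells around day 10, or later if her controls need longer.

Restricting this route can reduce ciliation, but results vary between laboratories. Because ACSS2 can compensate, she should check that histone acetylation fell, and try knockdown or BMS-303141, before trusting a negative. A defect in healthy cells fits a cytosolic shortage. Normal maturation despite depletion points toward alternatives such as reduced glycosylation. Mitochondrial acetyl-CoA remains untested either way.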